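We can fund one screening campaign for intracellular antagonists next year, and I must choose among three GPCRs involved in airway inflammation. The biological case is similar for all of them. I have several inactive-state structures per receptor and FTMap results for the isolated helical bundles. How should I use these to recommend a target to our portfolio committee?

Most people would first eliminate receptors whose intracellular pocket misses 16 clusters. That rule belongs to soluble proteins and could cost you your best target, since GPCR pockets scoring well below it can bind potent antagonists.

Instead, add FTSite runs and keep a receptor in contention if its pocket makes either program's top three in any structure. For those that miss, merge counts from hot spots within about 5 Å in that cavity and rank again, treating such rescues as tentative. Passing does not guarantee potency, so let small pilot screens decide among the finalists.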